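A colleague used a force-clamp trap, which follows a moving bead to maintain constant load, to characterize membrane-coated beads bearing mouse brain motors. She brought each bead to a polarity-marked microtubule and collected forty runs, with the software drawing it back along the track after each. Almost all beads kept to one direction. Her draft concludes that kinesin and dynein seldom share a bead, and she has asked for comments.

Most people would first collect more runs to tighten the error bars. That adds little, because sliding a trapped bead back beside the coverslip does not ensure that it turns. Forty runs may all come from one small contact area, just as repeated stalls do in a stationary trap. Her sample size per bead is one placement.

She should suspend feedback, raise the bead clear, and extinguish the trap briefly so it rotates freely. Keeping it in view, she should then recapture it and record on the same microtubule. Clear motor-driven movement toward each end, confirmed by stalls with feedback off, establishes both motors.

With p estimated as the plus-end share of one-way initial placements, the risk of overlooking a motor after n active placements is pⁿ + (1−p)ⁿ. She should repeat until it falls below 5%, which takes six for balanced directions. This presumes similar beads and independent placements, so she should measure reversals on her own setup. Until then, the draft can state only which way each bead moved as placed.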